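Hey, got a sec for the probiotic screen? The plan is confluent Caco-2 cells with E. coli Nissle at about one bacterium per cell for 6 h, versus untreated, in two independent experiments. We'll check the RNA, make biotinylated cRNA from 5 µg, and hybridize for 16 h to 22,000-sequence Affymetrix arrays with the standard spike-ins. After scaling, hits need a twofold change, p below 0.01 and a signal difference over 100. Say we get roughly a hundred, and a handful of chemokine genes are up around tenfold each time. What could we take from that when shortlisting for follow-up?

The first consideration is how much of the list noise could supply. Testing 22,000 sequences at p below 0.01 would give roughly 220 chance calls if that were the only filter, and two experiments estimate variance poorly. However, hits must also change twofold and by more than 100 signal units, which removes most small fluctuations and unstable ratios near background. Some borderline hits may still be false.

The chemokines are in a different position. For well-detected transcripts, labelling and hybridization typically vary by tens of percent, occasionally twofold. An artefact would have to reach tenfold, recur in an independent experiment and land on several functionally related genes. With sound RNA and spike-ins, that is very unlikely. Scaling should also hold when only about 0.5% of sequences change. Chemokine induction is, moreover, an expected epithelial response to bacterial products such as flagellin.

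A second consideration is bacterial growth. In antibiotic-free medium, one bacterium per cell could become hundreds or more within six hours, so some hits may reflect acidification or nutrient depletion. This matters mainly for metabolic and stress genes. Provided the monolayers remain intact and the medium is not markedly acidic, it is a poor explanation for strong, selective chemokine induction, although the starting ratio understates the final exposure.

The screen therefore supports the reading that live Nissle strongly raises these chemokine transcripts in confluent Caco-2 cells at six hours, and they belong at the top of the shortlist. They can be followed up by qPCR in fresh cultures and by ELISA for secreted protein. The remaining hits are candidates to rank by size, signal strength and agreement between experiments, with those near twofold treated as provisional. Whether the response is particular to Nissle is a follow-up question, best addressed by including another E. coli strain.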